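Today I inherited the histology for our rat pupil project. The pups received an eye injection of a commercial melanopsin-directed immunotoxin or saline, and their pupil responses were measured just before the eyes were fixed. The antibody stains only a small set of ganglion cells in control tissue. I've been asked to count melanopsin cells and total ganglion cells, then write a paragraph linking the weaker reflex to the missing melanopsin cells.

Both requested counts cover only the inner retina, and selective staining doesn't guarantee selective killing. A starburst immunotoxin can deplete ferret horizontal cells as badly as its target. I don't know whether ours does anything similar, so I'll look through every layer.

I need eccentricity-matched vertical sections with calbindin and calretinin added, after checking their patterns in control rats. I'll count each class separately, especially horizontal cells, and compare 1 − (treated density / control density), with rats as replicates. If a second marker confirms substantial extra loss, my paragraph will attribute the weaker reflex only to the treatment.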